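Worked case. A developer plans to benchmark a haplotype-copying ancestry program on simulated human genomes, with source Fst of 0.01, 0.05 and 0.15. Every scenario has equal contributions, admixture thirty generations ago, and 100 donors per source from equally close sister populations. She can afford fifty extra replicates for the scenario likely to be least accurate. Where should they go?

Difficulty is being forecast from the separation of sources that the program meets only through their kin. Such forecasts can fail when the kin are more informative in some cases than in others. This probably explains why, among real populations, Fst barely tracks expected accuracy and the donor contrast Rst is a slightly better guide.

Here, however, donor quality is fixed by design, as are date and proportion. Only divergence varies, and under those conditions more divergence makes segments easier to assign. She should schedule the fifty extra replicates for the scenario with Fst of 0.01.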